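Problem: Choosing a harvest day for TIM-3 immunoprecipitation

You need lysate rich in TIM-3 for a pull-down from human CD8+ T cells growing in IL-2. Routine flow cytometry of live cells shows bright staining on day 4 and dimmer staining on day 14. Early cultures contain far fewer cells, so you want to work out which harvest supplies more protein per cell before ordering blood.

Do not choose from those readings. Live-cell staining misses internal TIM-3, which can be abundant enough in older effectors to make the dimmer harvest the richer source. On both days, surface-stain two aliquots, fix and permeabilize them, and restain only one with the same conjugate to obtain the total. Subtract matched backgrounds and calculate day 14/day 4 separately for surface and total signal. Choose the harvest by the total. Because the evidence is limited and this assay needs validating, immunoblot whole-cell lysates from equal cell numbers before scaling up.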